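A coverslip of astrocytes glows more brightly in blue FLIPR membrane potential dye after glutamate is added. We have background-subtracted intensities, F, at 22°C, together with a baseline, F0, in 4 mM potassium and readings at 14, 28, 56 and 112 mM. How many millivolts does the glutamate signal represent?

The signal arises because depolarisation lets anionic dye accumulate in cells, giving ln(F/F0) = −zΔV/(25.4 mV), with apparent charge z. If potassium dominates above 10 mM, Nernst gives ΔV = 25.4 mV × ln(K/4) + constant. Substituting shows that regressing ln(F/F0) on ln(K/4), with an intercept, yields slope −z. Hence glutamate's ΔV = (25.4 mV/|z|) × ln(F/F0), potentially within about 10% of voltage clamp.

Misassigned voltages therefore shift z from its provisional benchmark, −0.7. Guessed permeabilities can compress them, so magnitudes reaching 1 suggest underestimation. Potassium dominance can also fail, so magnitudes well below 0.6 may signal twofold or greater overestimation and require electrical verification.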